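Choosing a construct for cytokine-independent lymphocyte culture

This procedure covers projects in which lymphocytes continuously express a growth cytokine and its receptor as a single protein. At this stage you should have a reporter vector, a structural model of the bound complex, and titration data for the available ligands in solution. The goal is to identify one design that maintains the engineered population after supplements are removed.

1. Assemble a broad affinity series, keeping selective ligands that look uselessly weak. This matters most, because tethering does not equalize variants. The weakest may sustain cells while the strongest barely signals.

2. Combine every ligand with several linkers that bridge your model's termini. Their effects are interdependent and cannot be optimized separately.

3. Remove supplements and assay signaling at expression onset and around day three. Include starved and fed controls to set the scale, and untransduced neighbors to reveal spillover.

4. Select on persistence, which a signaling snapshot can misjudge. Calculate the day-five to day-one ratio of reporter-positive fractions, then verify survival and division by Bcl-2 and dye dilution.

5. Investigate failures before raising affinity. A fading peak with feedback genes induced suggests shutdown. Silence throughout despite transgene RNA suggests an upstream block, so compare surface and total fusion protein.

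6. Confirm normal responses to native cytokines and limit expression to the intended lineage, since harmful cells could benefit too.

Reversed ranking is documented only narrowly, in mouse Tregs. Screen each new system afresh, and do not extend the result to soluble dosing.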